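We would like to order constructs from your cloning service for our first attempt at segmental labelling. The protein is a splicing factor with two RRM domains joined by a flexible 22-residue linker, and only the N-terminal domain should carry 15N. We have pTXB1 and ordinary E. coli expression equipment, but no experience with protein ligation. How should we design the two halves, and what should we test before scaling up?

I'd use expressed protein ligation, with 15N-labelled RRM1 as the thioester and unlabelled RRM2 carrying an N-terminal cysteine. Split near the middle of the linker, away from any RNA contacts, ideally changing a serine to cysteine. End the first half in a native or substituted glycine, avoiding aspartate, glutamate, asparagine, proline, valine, isoleucine and threonine, which cleave or ligate badly. Cleavage tables for pTXB1's GyrA intein favour lysine, arginine and glutamine, but these can cleave inside the cells and waste label. Glycine doesn't release well from every fusion, so order an alanine version as a backup.

Order RRM1 in pTXB1 using NdeI and SapI, with no extra residues before the intein. Order RRM2 as a His-SUMO fusion, so that Ulp1 exposes the cysteine. Get the full-length protein with all junction changes too, to confirm that it still binds RNA and provide a reference HSQC.

Rehearse with a litre of unlabelled M9, inducing at 25 °C for six hours, or at 18 °C if a thiol-free gel shows much premature cleavage. Cleave on chitin overnight at room temperature with 200 mM MESNA, avoiding DTT. Check the beads for uncleaved fusion and confirm both halves by mass. A 1 M salt wash before cleavage helps remove bacterial RNA.

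Then try 50 µL ligations at room temperature with 0.2 mM RRM1 (nearer 1 mM if soluble), a two- to threefold excess of RRM2, 100 mM phosphate, 300 mM NaCl, 30 mM MPAA and 5 mM TCEP, at a final pH of 7. Follow them by SDS-PAGE for 48 hours.

Scale up once about half converts and you can separate the product. If ligation stays poor, try 6 M guanidine and refold, or use sortase if the linker tolerates its recognition motif.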